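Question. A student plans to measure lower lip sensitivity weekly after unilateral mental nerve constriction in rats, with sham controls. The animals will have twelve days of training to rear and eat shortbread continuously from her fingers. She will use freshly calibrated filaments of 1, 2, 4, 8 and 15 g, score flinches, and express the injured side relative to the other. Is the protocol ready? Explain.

Model answer. One might fear that the rats will investigate the approaching filament, but their training keeps them occupied with food.

The weak point is an upper limit on stimulus strength that is customary for a different target, the hind paw. Responsive systems differ in how much input they need, and those given too little look inert. Embryonic neurons grown on stripes of a guidance protein illustrate this: a dose that repels one population leaves another evenly scattered, although the second gathers on stripes five times as concentrated.

The lip of a feeding rat is likewise a target that needs more. Thresholds measured this way average about 16–32 g. A fall from 30 g to 18 g would be recorded as 15 g on both occasions, and the student would conclude that nothing had changed.

She should extend the series with 26, 33 and 40 g filaments, check that three baselines lie within it, and flag any failure to withdraw as 40 g. She must also change the analysis, for a separate reason. The uninjured side's threshold can roughly double within three weeks of constriction, for reasons not established, which mimics hypersensitivity opposite. Each side should be compared with its own baseline and with shams before any ratio is interpreted.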